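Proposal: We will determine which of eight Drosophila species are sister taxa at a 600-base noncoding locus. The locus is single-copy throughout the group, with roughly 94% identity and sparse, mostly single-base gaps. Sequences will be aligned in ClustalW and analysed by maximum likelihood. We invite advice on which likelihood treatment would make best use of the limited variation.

Review: Mistaking paralogues for orthologues would be the customary objection, but the locus is single-copy throughout. My concern is that some of the variation on offer will be positioned by software before any tree is fitted. When an earlier step makes systematic mistakes, a fuller description of its output can fit those mistakes as though they were signal.

Here the fuller description would be a column-wise indel model. ClustalW shortens alignments by stacking unrelated nucleotides where gaps belong. Because the model takes each stack as homologous and allows it no more than one insertion, it reconstructs changes that never occurred, and these may pair the wrong flies.

The applicants should not count on close similarity to prevent this. At their divergence, even with few and short gaps, ClustalW can remove the whole topological advantage of modelling indels and leave a slight deficit. Reassuring identity and gap statistics would prove little, because misalignment barely moves either. I recommend specifying gaps as missing data for the sister-group analysis. Should relative branch lengths become an aim, fit the indel model separately for that purpose, where it can still lower normalized branch score distance by about a tenth.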